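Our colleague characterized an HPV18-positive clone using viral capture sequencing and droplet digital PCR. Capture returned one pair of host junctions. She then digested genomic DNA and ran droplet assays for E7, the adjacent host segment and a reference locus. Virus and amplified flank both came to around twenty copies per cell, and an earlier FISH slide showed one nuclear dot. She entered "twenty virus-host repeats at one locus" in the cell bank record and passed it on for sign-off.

The record claims more than these assays establish. Droplets count E7 targets wherever they came from, and two similar totals do not prove that each viral copy sits beside a host copy. Capture readily finds junctions repeated throughout an alternating array, whereas the two borders of a virus-only concatemer can be overlooked. One dot can also contain two nearby arrays.

Before sign-off, she should digest DNA from the same passage with an enzyme that cuts her HPV18 once and probe a Southern blot for virus. The fraction of signal in the predicted junction bands, multiplied by her droplet total, estimates the copies in alternating repeats. A genome-length band points to head-to-tail repeats, provided a digest that leaves the virus uncut shows no episomes.

She also needs fiber-FISH with distinct viral and flank colors and a counterstain. Among roughly a hundred viral fibers, she must include those with no host probe signal. The longest alternating runs can then be compared with the blot estimate. Meanwhile, the entry should read "about twenty copies per cell, additional virus-only arrays not excluded."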